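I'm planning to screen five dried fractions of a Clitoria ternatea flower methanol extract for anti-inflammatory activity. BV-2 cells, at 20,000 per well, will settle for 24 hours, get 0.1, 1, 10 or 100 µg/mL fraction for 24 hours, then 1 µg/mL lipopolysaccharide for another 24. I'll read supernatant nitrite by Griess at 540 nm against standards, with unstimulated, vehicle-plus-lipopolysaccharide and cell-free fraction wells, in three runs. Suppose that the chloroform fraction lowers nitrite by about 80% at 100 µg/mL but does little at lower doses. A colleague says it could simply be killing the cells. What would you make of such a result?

Nitrite reflects both how many cells are alive and how much nitric oxide each makes, so losing most of the cells could easily give an 80% drop. Is that plausible here? Chloroform concentrates lipophilic compounds that can damage membranes, 100 µg/mL is a substantial dose, and the cells meet it a full day before stimulation. An effect confined to the top dose fits toxicity, although tenfold spacing could also hide a real inhibitory curve. Your cell-free wells check for colour interference, but none of the controls measures survival.

I'd repeat with 12.5, 25, 50 and 100 µg/mL plus lipopolysaccharide, remove the supernatant for Griess, and count live and dead cells in those same wells. Counts are safer than MTT alone, since plant compounds can reduce the dye. If nitrite falls while live cell numbers stay near vehicle levels, the fraction deserves an iNOS and cytokine follow-up. If they fall together, toxicity explains it. Your colleague could well be right, and until you have those counts, you can't call this fraction anti-inflammatory.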